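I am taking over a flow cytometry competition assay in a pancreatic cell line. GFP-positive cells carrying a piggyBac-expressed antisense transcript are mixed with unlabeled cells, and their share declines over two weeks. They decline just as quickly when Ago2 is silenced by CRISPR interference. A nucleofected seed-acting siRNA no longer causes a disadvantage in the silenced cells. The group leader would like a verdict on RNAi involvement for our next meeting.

Before anything else, I need two known seed-acting shRNAs and a scrambled hairpin in comparable piggyBac GFP vectors, taken through the same selection and two-week competition. The nucleofected duplex cannot stand in for them. Losing Ago2 can erase a duplex's effect while stably produced guides carry on, and any Argonaute can repress through a seed. With CRISPR interference, leftover Ago2 might contribute too.

I will confirm expression in both backgrounds. Within each, I will divide the fold change in each construct's GFP-positive to GFP-negative ratio by that of its negative control.

I will look at the hairpins first. Should their scores return to about one after silencing while the antisense cells still drop out, I can present evidence against RNAi. Should the hairpin cells also drop out, this assay neither excludes nor demonstrates it. I would then deplete more Argonautes, rerun the hairpins and measure Ago4.

The support for this delivery effect is narrow, and other groups' results conflict. I will find out whether it applies to our line before offering a verdict.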